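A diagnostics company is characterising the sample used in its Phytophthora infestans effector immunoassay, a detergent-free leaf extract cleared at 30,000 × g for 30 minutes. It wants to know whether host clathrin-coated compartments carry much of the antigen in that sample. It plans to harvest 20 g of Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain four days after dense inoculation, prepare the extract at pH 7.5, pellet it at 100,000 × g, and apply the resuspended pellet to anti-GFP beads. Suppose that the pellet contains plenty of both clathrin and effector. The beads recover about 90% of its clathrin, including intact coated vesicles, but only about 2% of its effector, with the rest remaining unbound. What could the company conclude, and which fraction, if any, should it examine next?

At face value, we would say that clathrin-coated compartments carry little of the antigen, so let's see whether anything undermines that.

Could the beads have missed the relevant vesicles? They recovered about 90% of the clathrin, and if the remainder carries a similar load, we get only 2%/0.9 ≈ 2.2% of the pellet's effector. The uncaptured minority would have to be extraordinarily rich in effector to change the answer. Could we have caught only loose coat protein? Intact coated vesicles were recovered, which argues against that and against wholesale rupture. Nor is hidden effector on the beads a good explanation, since the rest is accounted for in the unbound material.

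We might worry that the 30,000 × g spin removed larger coated membranes, or that some coats came off during extraction at pH 7.5. Both would matter if we were asking how the effector travels in living leaves. But the company is asking about its cleared extract, and anything discarded or uncoated in making it is not a coated compartment in that sample. Some further uncoating during resuspension is possible, but to reverse our reading it would have to strip nearly all the effector carriers while sparing other vesicles.

What about the 100,000 × g supernatant? Coated vesicles should sediment in an ordinary run at that force, so any antigen remaining above the pellet would only lower their share of the total. The unbound effector could be in other vesicles or aggregates, but identifying its carrier is a separate question.

Given those results, we could conclude with good confidence that host clathrin-coated compartments carry little of the antigen in this immunoassay sample, roughly 2% of the pelletable effector or less if some binding is nonspecific. That would not exclude a role for clathrin in uptake within the leaf. No further fraction needs examining to answer the company's question.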